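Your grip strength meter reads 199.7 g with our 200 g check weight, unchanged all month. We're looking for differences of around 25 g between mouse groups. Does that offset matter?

No, it doesn't matter. An offset of 0.3 g is only 0.15% of your check weight and far smaller than a mouse's variation between pulls. A constant offset cancels when you compare groups, and a proportional one would change a 25 g difference by less than 0.04 g. A reading that holds all month shows the meter is stable, so keep logging the check and carry on testing.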